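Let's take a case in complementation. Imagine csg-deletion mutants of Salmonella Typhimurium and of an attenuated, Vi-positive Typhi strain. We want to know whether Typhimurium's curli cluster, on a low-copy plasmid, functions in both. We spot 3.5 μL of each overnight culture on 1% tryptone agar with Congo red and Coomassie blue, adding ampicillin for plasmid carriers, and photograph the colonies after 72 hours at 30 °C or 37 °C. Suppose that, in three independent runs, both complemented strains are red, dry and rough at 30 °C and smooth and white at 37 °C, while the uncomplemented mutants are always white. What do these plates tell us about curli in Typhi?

The plates tell us that Typhi can make curli when given Typhimurium's cluster, and that it does so with the same temperature dependence as Typhimurium, on at 30 °C and off at 37 °C. Because the deletion mutants stay white, we can attribute the red, rough colonies to the added genes. Typhi must therefore supply the host functions needed to express those genes and deliver their products to the cell envelope, and three concordant runs make this a dependable result.

We might wonder whether the Vi capsule keeps Congo red away from the fibres, so that a white colony hides curli. However, the same Vi-positive strain stains red at 30 °C, so masking would have to operate only at 37 °C. At that temperature Typhimurium, which has no Vi, turns white too, as we expect from the usual shutdown of its curli genes in warm conditions. We have no need of the capsule to explain either plate, and we conclude that the Typhimurium cluster functions in both serovars.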